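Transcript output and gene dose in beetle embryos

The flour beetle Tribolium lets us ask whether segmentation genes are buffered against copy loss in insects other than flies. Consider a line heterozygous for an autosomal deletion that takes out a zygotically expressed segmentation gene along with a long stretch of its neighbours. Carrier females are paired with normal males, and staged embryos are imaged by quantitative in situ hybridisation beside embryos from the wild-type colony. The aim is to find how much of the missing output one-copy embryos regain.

An embryo transcribes its genes in cytoplasm that its mother built. If she carries a multigene deletion, that cytoplasm may drive higher zygotic expression, and a gene that regains only part of its output can seem to regain all of it. Comparison with the colony cannot separate this from true buffering, however many embryos are imaged.

The essential step is to bring the deletion in through the sperm. Set up three matings together: colony females with carrier males, colony females with colony males, and carrier females with colony males. The first two share a maternal genotype and supply the estimate. The third reveals any parental effect.

For each carrier mating, let R be the average signal in one-copy embryos divided by the control average. The proportion regained is 2R − 1, which is zero at R = 0.5 and complete at R = 1. Obtain bootstrap intervals for the two ratios and their difference. Where they diverge, publish both and interpret the carrier-male value.

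Support for this precaution is slim and comes from Drosophila. A beetle deletion could shift expression up, down or not at all, which is why both directions are measured.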